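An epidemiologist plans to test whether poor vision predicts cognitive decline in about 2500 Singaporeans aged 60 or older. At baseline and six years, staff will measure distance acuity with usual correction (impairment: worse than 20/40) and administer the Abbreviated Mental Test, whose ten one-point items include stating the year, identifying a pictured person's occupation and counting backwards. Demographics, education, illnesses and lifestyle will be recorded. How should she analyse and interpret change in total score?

During the test, a participant mostly listens, remembers and speaks. Only briefly must that person inspect a picture, and someone who cannot make it out could lose a point with cognition intact. Because average decline may be only a fraction of a point, this deserves sizing. An excess of ten percentage points in new visual failures would create 0.1 point of apparent decline.

That would require many participants to see the picture at baseline but not six years later. Most people below 20/40 have mild or moderate impairment, often from refractive error or cataract, and can still recognise a clear picture held nearby. Someone unable to see it at either visit loses the point twice, leaving the raw change unaffected. The artefact should therefore be concentrated in the small group progressing to severe loss, and is unlikely to explain an overall association.

Over the intervening years, the same participant may become too frail or confused to return. If this happens more often with poor vision, analysing only returners will probably understate decline. This could be appreciable at these ages, so deaths and other losses should be reported separately, with weighting for nonattendance.

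She should fit a mixed model of total score with baseline visual impairment, time and their interaction, allowing age, sex, ethnicity, education, illnesses and lifestyle to affect both level and change. The interaction estimates the additional six-year decline associated with impairment. Worsening vision should be analysed separately, since its timing relative to cognitive change is unknown. Repeating the model with the nine nonvisual items is a simple check and will probably give a similar answer. A greater fall in the impaired group can then be read as poor vision predicting cognitive decline on a brief screening test, without establishing that it causes the decline.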